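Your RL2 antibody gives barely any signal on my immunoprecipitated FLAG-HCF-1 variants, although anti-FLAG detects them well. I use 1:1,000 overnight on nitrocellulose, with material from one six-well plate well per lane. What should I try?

You most likely need more protein per lane. Anti-FLAG is very sensitive, whereas RL2 recognizes only some O-GlcNAc sites, which may be partly occupied.

On the next blot, include 20 to 30 µg of whole-cell lysate. Multiple strong RL2 bands there point to your IP material (steps 1 to 3), while a weak lysate lane points to detection (step 4).

1. Scale up to one 10 cm dish per lane, about six times your current input, and elute in 20 to 30 µL. FLAG peptide elution limits antibody chains, which your anti-mouse secondary may detect.
2. Raise and preserve the modification with Thiamet-G, using 1 to 10 µM on cells overnight and in the lysis buffer. Coexpressing OGT also helps, but promotes HCF-1 cleavage, and either treatment of the cells can mask differences between variants.
3. Check that your variants retain the basic region, which carries much of HCF-1's O-GlcNAc, and run wild type alongside.
4. Block in 3 to 5% BSA in TBST, try fresh RL2 at 1:500 overnight at 4 °C, and use an anti-mouse IgG secondary with high-sensitivity ECL.

If lysate works but the larger IP stays blank, RL2 may recognize your sites poorly. Try another O-GlcNAc antibody, or GalT Y289L labeling with click chemistry. Once you have signal, normalize it to an unsaturated FLAG blot of the same eluate.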